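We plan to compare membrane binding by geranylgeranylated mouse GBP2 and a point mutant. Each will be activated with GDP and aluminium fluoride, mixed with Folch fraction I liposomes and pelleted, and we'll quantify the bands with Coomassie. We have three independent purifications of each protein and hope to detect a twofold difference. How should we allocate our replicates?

Your calculation treats everything in the pellet as bound, using a protein from a family that self-assembles. Wherever a protein can become heavy without its intended partner, sedimentation adds the two processes together, and repetition only makes the sum more precise. If GBP2 forms free polymers, you would overstate binding and might call a polymerisation defect a membrane defect.

My grounds are its relative, farnesylated human GBP1. Activated your way, it can form mainly free discs and stacks beside nearly bare Folch vesicles, and those polymers pellet unaided. More negative charge, as 10% phosphatidylserine or PI(4,5)P2, doesn't help, while brain polar lipid extract or Folch with 25% cholesterol supports binding. The reason is unknown, findings differ between labs, and GBP2 may have other preferences, so this is only a suspicion.

Spend your first aliquots settling it. Try both proteins with Folch, Folch plus cholesterol, polar extract and no lipid, starting at 10 µM protein and 0.5 mg/ml liposomes. Put Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE in the vesicles. Binding should raise FRET on activation and produce a fringe in negative stain, whereas a pellet without a rise suggests free polymers. Then choose a mixture where both tests agree for the wild type, run FRET titrations on all three purifications, and use their scatter to decide whether you need more.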